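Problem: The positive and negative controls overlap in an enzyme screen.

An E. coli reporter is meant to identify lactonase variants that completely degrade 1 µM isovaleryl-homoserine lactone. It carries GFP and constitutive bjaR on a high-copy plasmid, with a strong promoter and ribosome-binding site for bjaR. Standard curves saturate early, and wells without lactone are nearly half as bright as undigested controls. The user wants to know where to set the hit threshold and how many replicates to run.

Remedy: Widen the sensor's range before setting a threshold. Surplus BjaR can activate GFP without ligand and reduce induced brightness, and replication corrects neither effect.

Verify that a bjaR knockout loses the background. If it stays bright, investigate the reporter promoter or readthrough. If it goes dark, cut BjaR translation roughly a hundredfold with BBa_B0033, and also try adding an inefficient start codon. Preserve strong GFP translation. Expect much dimmer ligand-free wells and possibly brighter undigested controls.

Repeat the standards beside the original strain, since gains vary between systems. Fit background-corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h), where b is baseline, a is plateau and h is steepness. Maximize S(c)/b at the undigested concentration c after dilution, keeping the baseline distinguishable from autofluorescence.

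The midpoint, EC50, will rise, so confirm that c ≥ EC50 × 19^(1/h) and that the smallest residue you care about remains detectable. Then set the threshold from that residue's signal, and choose replication from the new controls' scatter.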